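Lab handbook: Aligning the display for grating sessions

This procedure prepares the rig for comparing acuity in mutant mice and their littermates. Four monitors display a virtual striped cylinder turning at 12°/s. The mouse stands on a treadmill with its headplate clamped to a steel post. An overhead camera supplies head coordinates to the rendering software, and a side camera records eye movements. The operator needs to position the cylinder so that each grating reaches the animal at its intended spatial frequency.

Use the measured head position directly. Recentering needs deliberate slowing when a cylinder follows a freely moving head, because a sudden shift can startle the animal into moving and causing another shift. Here the headplate is clamped, so the mouse cannot displace the cylinder and ordinary alignment is correct.

1. Confirm that the clamp is tight, since both alignment and eye recording depend on a stable head.
2. Measure the midpoint between the eyes and enter it as the cylinder center. This gives the stripes their intended angular width in every direction.
3. Hold that center throughout the session. There is no changing position to smooth and no following speed to tune.
4. Calibrate the eye camera, so that pupil displacement can be converted to degrees.
5. Present the gratings in shuffled order, so that fatigue is not confused with spatial frequency.
6. Remove saccades and divide slow eye velocity by stimulus velocity. This gain measures how well each grating is followed.
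7. Realign after every mounting, because eye position differs slightly between animals.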